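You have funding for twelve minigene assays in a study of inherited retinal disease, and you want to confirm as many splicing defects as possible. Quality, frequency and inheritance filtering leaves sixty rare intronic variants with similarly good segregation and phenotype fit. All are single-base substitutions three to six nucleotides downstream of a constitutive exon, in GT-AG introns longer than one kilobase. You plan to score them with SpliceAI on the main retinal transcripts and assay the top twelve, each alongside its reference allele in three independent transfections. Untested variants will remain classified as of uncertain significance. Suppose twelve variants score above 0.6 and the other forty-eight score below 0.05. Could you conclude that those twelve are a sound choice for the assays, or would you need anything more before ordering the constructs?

My aim is to confirm as many defects as twelve assays allow, so what matters is whether any excluded variant is a better bet than one I have chosen. Positions three to six belong to the donor site, where pairing with U1 snRNA helps define the exon boundary. Substitutions there, beside constitutive exons in ordinary GT-AG introns, are among the changes SpliceAI predicts best. Its weaknesses with deep intronic variants and tissue-specific alternative exons have little bearing on this set, and using the main retinal transcripts keeps the relevant boundaries in view.

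Could there be real defects among the other forty-eight? There could be a few, particularly mild ones. But all sixty are the same kind of variant, so the ranking is not burying a class that the program handles poorly. Segregation and phenotype fit give me no reason to promote one, and the gap from below 0.05 to above 0.6 leaves no borderline choice. Testing low scorers would help if I were measuring the predictor's sensitivity. Here it would exchange a likely confirmation for an unlikely one, and the untested variants will remain uncertain, so none is wrongly declared benign.

I also have to consider whether a true defect will show in a minigene. Long introns usually need trimming, and the host cells will probably lack some retinal splicing factors. However, recognition of a constitutive donor depends largely on nearby sequence and machinery shared across cell types. The paired reference allele will reveal a construct that splices badly by itself, and three transfections will show whether a difference is reproducible. The proportion of abnormal transcript may differ in the retina, which limits what I can say about severity but does not favour different candidates.

I expect most of the twelve to alter splicing, although the scores do not guarantee that all will. I am confident that they are a sound choice for this purpose, and I would order the constructs without further work.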